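An experiment detects only the capacities that its conditions bring into play. Depleting SEC23A, which helps export proteins, hardly slows a cell with little to ship, probably because a related protein suffices. Its importance emerges in cells carrying heavy traffic, and averaging over all cells obscures it.

Mouse pups, similarly, may stay motionless on fresh bedding instead of approaching their anesthetized mother, probably because the surroundings are strange. A little home bedding lets them show what they can do. The mechanisms differ, but both measurements depend on context that is easily omitted.

**Worked case**

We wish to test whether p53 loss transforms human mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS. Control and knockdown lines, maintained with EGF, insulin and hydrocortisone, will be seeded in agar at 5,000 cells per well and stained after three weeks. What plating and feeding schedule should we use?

Maintenance conditions minimize stress, so a defence against stress may look dispensable in them. Full supplementation resembles the light traffic or fresh bedding, and p53's restraint is the capacity overlooked. Here, however, the revealing context comes from withholding something.

Continuous EGF, insulin and hydrocortisone can let p53-intact cells form so many colonies that knockdown seems ineffective, probably because p53 is little engaged. To lower this background, wash the cells and omit all three from both agar layers and the overlay for three days, with RAS induced. Then restore them, feeding with complete medium and inducer every two to three days.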